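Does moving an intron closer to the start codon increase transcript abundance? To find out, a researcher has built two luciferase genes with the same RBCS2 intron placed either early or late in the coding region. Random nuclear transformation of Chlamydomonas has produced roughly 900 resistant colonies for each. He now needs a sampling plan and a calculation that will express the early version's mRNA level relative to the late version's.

Screen equal numbers of clones for luciferase, take RNA from the best few if expressers are rare, and report the fraction expressing separately.

To see why, consider N equally represented clones, of which a fraction f express at mean level m. Their transcript totals N × f × m, but loading a fixed amount of RNA divides out N. Adding background b gives

signal = f × m + b.

Pooling all 900 therefore cannot overcome dilution. If f is 0.05, the specific signal falls twentyfold while b remains, pulling the ratio between constructs toward one. Each step follows from this.

First, measure f. Grow about 160 random colonies per construct for three days in 96-well plates with 200 µL TAP per well. Calculate (luminescence − parental luminescence)/chlorophyll fluorescence, using 440 nm excitation and 680 nm emission, and count the positives.

Second, raise f if it is about a third or less by keeping each construct's five most active clones. Because expected positives equal N × f, finding five takes about 5/f colonies. Extend both screens equally if either falls short. When most clones of both express, enrichment may be unnecessary.

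Third, keep f high by expanding clones separately and retesting for lost expression. Combine equal cell numbers and isolate DNase-treated RNA. One pool counts once, so use independent transformations as replicates.

Fourth, convert cycles to a ratio. Template is proportional to 2^(−Cq), so define ΔCq as transgene Cq minus reference Cq, and ΔΔCq as early ΔCq minus late ΔCq. The ratio is 2^(−ΔΔCq).

Finally, account for selection. This ratio compares top expressers and excludes clones whose RNA yields no functional enzyme. Accompany it with the original f and the luciferase activity of each construct's remaining colonies, pooled and grown overnight.

Dilution is a likely but untested explanation, the evidence is limited, and laboratories disagree. Treat the clone numbers as provisional, and check that amplification is well separated from parental and no-reverse-transcriptase controls and that mRNA parallels activity.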